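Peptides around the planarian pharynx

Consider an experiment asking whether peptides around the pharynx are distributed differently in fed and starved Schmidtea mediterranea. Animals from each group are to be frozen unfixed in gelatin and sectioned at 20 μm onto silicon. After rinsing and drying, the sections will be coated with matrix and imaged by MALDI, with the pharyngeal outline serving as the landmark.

Such sections crack when dried by nitrogen stream or desiccator, putting the landmark at risk. Supercritical CO₂ drying minimizes the damage, an improvement that has been seen but not measured. Place the rinsed sections under isopropanol in the dryer, and purge with liquid CO₂ for 4 min. Keep the chamber above 31 °C and 1200 psi for another 4 min, lower the pressure slowly to 550 psi, and vent. Prepare fed and starved animals together in this way, and inspect each pharynx before applying matrix.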